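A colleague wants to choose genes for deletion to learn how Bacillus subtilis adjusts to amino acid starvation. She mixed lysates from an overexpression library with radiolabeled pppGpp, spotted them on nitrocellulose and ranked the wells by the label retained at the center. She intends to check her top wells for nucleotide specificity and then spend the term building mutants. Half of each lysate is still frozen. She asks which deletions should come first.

The deletion list should wait, because the ranking may omit the regulators she wants. GTP-binding proteins in lysates also capture pppGpp, raising background and widening a plate's spread. A selective binder can fall below the cutoff, where testing only top wells will never recover it.

She should use the frozen lysate to rescreen every well with 100 µM unlabeled GTP. First, she should check that this lowers empty-vector and GTPase signals while a known selective binder stays distinct, and titrate GTP if it does not.

For each plate and condition, she should calculate Z = (fraction bound − plate mean)/plate standard deviation, omitting added controls, and keep anything above 2.5 in either pass. Hits that persist or emerge with GTP are candidate selective binders. Those that vanish probably bind both nucleotides and may still deserve mutants. Raw fractions need inspection too, since a tighter spread alone raises Z.

The evidence for extra discoveries rests on one well-validated protein, so her list may not grow. Binding curves and competition with purified proteins should settle which candidates merit strain construction.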